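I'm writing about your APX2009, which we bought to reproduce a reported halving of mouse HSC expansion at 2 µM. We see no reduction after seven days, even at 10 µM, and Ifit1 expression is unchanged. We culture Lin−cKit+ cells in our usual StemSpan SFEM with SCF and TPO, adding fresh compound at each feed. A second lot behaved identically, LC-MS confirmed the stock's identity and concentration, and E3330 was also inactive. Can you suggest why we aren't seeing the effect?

The likeliest explanation is the SFEM, and I'd repeat in albumin-free F-12 with PVA. Cells in SFEM differentiate quickly and release inflammatory cytokines, which may replace the basal interferon signalling that APX2009 and E3330 suppress. PVA keeps those cytokines low. The BSA in SFEM may also bind these lipophilic compounds and reduce free drug, and it isn't settled which matters more. Check which medium your source protocol specifies. Your second lot and LC-MS results make a faulty stock unlikely.

The cells are the next suspect. Lin−cKit+ cells are mostly progenitors, and a week in SFEM produces many differentiated progeny, so a halving of HSCs could disappear in the total count. Bulk Ifit1 has the same weakness and is only an indirect readout of APE1/Ref-1 inhibition. If it is barely expressed in your vehicle wells, you also won't see it fall.

I'd split one preparation of Lin−cKit+ cells between SFEM, PVA medium, and PVA medium with about 1% BSA. A usual recipe is F-12 with 0.1% PVA, ITS-X, HEPES, glutamine, 10 ng/ml SCF and 100 ng/ml TPO. Seed 100,000 cells/ml on fibronectin at 5% oxygen, replacing two-thirds of the medium, with compound, every two to three days. Test vehicle and 0.5, 1, 2 and 5 µM, with DMSO matched at 0.1% or less, and confirm with 5 µM E3330. Watch viability, since doses tolerated in SFEM may be toxic without albumin. Count absolute EPCR+CD150+CD48− LSK cells at days three and seven, and measure Ifit1 in sorted cells at about 24 hours and at harvest.

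Activity in PVA that disappears with BSA would implicate albumin, through either binding or inflammation. To separate those, measure free drug and supernatant CCL5, IL-1β and IFN-β. Activity in all three would point to your earlier cell preparation or readout. I wouldn't rely on higher doses in SFEM, since they risk precipitation and nonspecific toxicity and may still miss the effect.

If all three are negative, try sorted CD150+CD48− LSK cells, ask the authors for their exact feeding schedule, oxygen level and gating, and confirm activity in an independent assay, such as a TNF-stimulated NF-κB reporter. Send us those results, your lot numbers and the paper so that we can investigate further.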